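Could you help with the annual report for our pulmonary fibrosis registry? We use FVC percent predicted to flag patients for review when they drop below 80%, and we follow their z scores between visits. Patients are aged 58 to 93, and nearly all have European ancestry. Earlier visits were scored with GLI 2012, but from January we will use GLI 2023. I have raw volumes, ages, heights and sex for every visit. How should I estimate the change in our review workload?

Estimate it by age and sex, because your patients will move in both directions.

You might expect pooling to lower every European prediction. However, GLI 2023 was refitted with one weight per ancestry group and sex, and Europeans still dominate its oldest data. Its age curve apparently absorbed that shift. At average height, its predicted FVC overtakes the 2012 European value at about 78 in women and 91 in men, and sooner in taller people.

1. Evaluate both equations for every visit and identify patients beyond the crossover.
2. Multiply each old percentage by old prediction / new prediction. Younger patients will gain points, while those beyond the crossover will lose them.
3. Count crossings of your 80% threshold in each direction.
4. Use one reference throughout each patient's series. Even then, someone following the 2012 aging curve will drift downward in GLI 2023 z score, which can resemble progression.
5. Repeat with GLI 2012 Other, which preserves the earlier age trajectory. Report it alongside the recommended GLI 2023 if conclusions differ.

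Both references have sparse data in the very old, so check newly flagged patients against their measured volumes and symptoms.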